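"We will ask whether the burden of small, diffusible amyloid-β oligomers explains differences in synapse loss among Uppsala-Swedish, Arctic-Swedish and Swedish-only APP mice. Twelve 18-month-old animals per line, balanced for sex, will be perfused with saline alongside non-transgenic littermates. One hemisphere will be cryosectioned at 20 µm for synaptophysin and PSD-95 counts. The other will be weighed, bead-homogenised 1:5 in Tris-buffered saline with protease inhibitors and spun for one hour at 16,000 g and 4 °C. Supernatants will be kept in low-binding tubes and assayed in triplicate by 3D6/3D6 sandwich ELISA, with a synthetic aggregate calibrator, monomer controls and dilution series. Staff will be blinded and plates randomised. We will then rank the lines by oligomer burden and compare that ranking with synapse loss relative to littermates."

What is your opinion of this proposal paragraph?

For the ranking to work, a unit of ELISA signal has to mean the same thing in all three lines, so I am asking what this assay sees. Using 3D6 for both capture and detection excludes monomers, because each has only one epitope. That epitope is the free amino terminus, away from the Arctic substitution and the Uppsala deletion, so direct loss of binding seems unlikely. The need for a free terminus also limits interference from APP. Monomers could compete for capture sites, but the controls and dilution series should expose that.

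However, the sandwich detects any assembly with two accessible epitopes, from a dimer to a fibril fragment. Only the spin selects for size, and 16,000 g for an hour can leave large protofibrils and small fibril fragments suspended. Bead homogenisation of plaque-laden, 18-month-old brain may also create such fragments from material that never diffused in life.

I might tolerate that if the contribution were proportional across lines, but these mutations change aggregation itself. Arctic amyloid-β favours protofibrils, the Uppsala peptide fibrillises rapidly, and the lines differ in plaque structure and burden. Each supernatant could therefore contain a different share of large material. Large assemblies also offer many epitopes and bind more avidly, so a single synthetic calibrator cannot correct the difference, even if the dilution curves look parallel. Littermates provide a sensible synaptic baseline, but they have no human amyloid and cannot reveal this problem. A line could rank highest simply because it sheds the most large aggregates.

I am fairly confident that the paragraph risks ranking something other than small oligomers, though I cannot say whether the order would reverse. I would make one change, to the size selection: clear the extracts at roughly 100,000 g, separate them by size-exclusion chromatography, and rank the lines on ELISA signal in predefined small-oligomer fractions. Even then, agreement across three lines would support the explanation without establishing it.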